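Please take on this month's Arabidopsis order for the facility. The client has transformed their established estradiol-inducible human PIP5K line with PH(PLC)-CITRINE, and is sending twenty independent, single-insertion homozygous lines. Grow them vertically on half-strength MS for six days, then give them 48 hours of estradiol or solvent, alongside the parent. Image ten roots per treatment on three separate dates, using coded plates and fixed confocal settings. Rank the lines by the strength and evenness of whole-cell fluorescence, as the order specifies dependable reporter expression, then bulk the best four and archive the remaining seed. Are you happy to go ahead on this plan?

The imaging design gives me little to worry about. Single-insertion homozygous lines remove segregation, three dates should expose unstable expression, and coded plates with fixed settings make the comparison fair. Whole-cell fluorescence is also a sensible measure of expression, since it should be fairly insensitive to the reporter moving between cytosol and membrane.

What will the client conclude from my ranking, and does the measurement support that conclusion? They have asked which lines express the reporter dependably, and strong, even fluorescence on three dates answers that directly. Had they wanted the lines that accumulate the most PI(4,5)P2, I would need evidence that the sensor faithfully follows the lipid under this induction. Here the kinase comes from the same established parent in every line, and no line is kept or dropped according to membrane recruitment. The choice therefore does not rest on the sensor reporting a lipid change.

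The parent gives me the autofluorescence background, and imaging both treatments will show whether expression holds up after estradiol. Keeping the remaining seed also means that a dimmer line is available if later work calls for one.

I will run the order as planned, bulk the four strongest and most even lines, and archive the others. At handover, I will mention that using them to measure lipid changes would need its own validation.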